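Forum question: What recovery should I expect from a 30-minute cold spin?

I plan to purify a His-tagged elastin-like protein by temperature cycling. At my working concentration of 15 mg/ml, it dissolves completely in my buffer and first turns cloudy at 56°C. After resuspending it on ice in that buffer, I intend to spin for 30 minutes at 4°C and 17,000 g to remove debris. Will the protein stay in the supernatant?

Best answer: Yes, expect nearly all of it to stay there. Cold spins become costly with a hydrophobic elastin-like protein that starts aggregating near 4°C. Such a protein can remain mostly in the supernatant while losing more to the pellet the longer you spin, so it calls for a brief run in a pre-chilled rotor. Yours is fully dissolved, and its transition at your working concentration and salt level is 56°C, far above anything a refrigerated rotor should reach. Run the full 30 minutes and carry the supernatant forward.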